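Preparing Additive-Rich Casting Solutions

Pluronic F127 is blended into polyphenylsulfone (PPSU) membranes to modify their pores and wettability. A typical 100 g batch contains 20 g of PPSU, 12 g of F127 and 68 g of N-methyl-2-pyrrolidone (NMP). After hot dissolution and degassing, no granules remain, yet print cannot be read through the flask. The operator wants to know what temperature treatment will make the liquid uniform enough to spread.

Cool the sealed flask to about −16 °C, then let it come back to room temperature and no higher. Overnight in the freezer and a few hours on the bench are reasonable first guesses. The contents may set to a gel while cold, which is no reason to discard them. Leave the stopper in during the return to exclude condensation. Once the liquid is transparent and pours without lumps or layers, cast it promptly with tools at 20–25 °C. If it is still hazy, extend the cold period.

Experience with other solutes suggests a warm bath, but heat drives this mixture apart. At 20 wt.% PPSU and 10–15 wt.% F127, the two-phase region stretches from 20 °C to the boiling point of the solvent. Cold homogenizes the blend, and separation restarts slowly enough afterward to leave time for casting. Because that state is metastable, all heated operations, including bubble removal, belong before the chill.

The evidence for this procedure is narrow, and storage life is unknown. Try the cycle on a small portion of your own polymer grades and watch for returning haze.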